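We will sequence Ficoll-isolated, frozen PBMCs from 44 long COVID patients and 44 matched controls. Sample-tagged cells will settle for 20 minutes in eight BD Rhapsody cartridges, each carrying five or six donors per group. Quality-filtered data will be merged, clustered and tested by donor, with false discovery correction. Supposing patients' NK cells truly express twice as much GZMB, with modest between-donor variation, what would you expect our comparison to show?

Let's draw the eight cartridges and put five or six patients and five or six controls in each. They could differ in capture efficiency, lysis or sequencing depth, and those differences might show up when we merge the data. To create or erase a twofold group difference, though, they would have to act differently on patients and controls. Here both groups share every cartridge, including the same 20-minute settling period, so a run that recovers less GZMB does so for both. We are left with some extra variance, which we can absorb by including cartridge in the donor-level model.

Could run effects disrupt the clustering instead? They might divide NK cells into neighbouring clusters, but NK identity rests on many strong markers, and ordinary run differences are small beside those between lineages. We can annotate NK cells across runs and sum their original counts for each donor.

Next we ask whether we have enough signal after freezing and thawing. NK cells are roughly 5–15% of PBMCs and generally survive cryopreservation well enough for this, and GZMB is among their abundant transcripts. A thousand cells from a donor would give roughly a hundred NK cells, enough for a stable average. If the donor standard deviation were about 0.5 on the log2 scale, 44 per group would give a standard error near 0.11. Our true difference of 1 would then be about nine standard errors, leaving plenty of room for technical noise and multiple testing.

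We should therefore see GZMB significantly higher in patients' NK cells, at close to twofold, or a log2 fold change near 1. It should comfortably survive false discovery correction and point the same way across cartridges.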